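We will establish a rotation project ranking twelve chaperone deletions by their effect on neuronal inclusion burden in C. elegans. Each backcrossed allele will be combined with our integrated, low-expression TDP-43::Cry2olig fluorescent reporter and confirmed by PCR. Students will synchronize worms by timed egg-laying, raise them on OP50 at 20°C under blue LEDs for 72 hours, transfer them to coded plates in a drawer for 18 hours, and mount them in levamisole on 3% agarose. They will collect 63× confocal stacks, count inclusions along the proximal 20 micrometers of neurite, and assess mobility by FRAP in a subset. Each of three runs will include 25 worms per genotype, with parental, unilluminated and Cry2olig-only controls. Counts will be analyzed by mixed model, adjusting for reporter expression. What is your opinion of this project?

The interval that most affects this experiment is the 18 hours in the drawer. Cry2olig clusters disperse in darkness with a half-life of roughly 20 to 30 minutes, so that wait spans about 35 to 55 half-lives. Even if dispersal were several times slower in worms at 20°C, essentially all assemblies held together by activated Cry2olig would be gone before imaging. Prolonged illumination may convert some TDP-43 into persistent aggregates, but with a low-expression reporter you cannot assume that fraction is large.

Your counts would therefore reflect what survives a long recovery. They could sit near zero across genotypes, or rank the deletions by persistence and clearance rather than by the burden that developed under light. The unilluminated and Cry2olig-only controls cannot establish how much TDP-43 signal was lost, because neither shows the induced reporter before recovery. FRAP would likewise sample only the survivors and could overstate how solid the original inclusions were.

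Other concerns seem weaker. Three days of blue light can stress or warm worms, but the illuminated parental and Cry2olig-only animals should reveal gross toxicity. At about 90 hours, the original worms will be adults and readily distinguished from their young progeny. Twenty micrometers is a short stretch, yet a 63× objective should resolve puncta a micrometer apart, and 75 worms per genotype is reasonable provided counts stay above the floor. Levamisole exposure is brief and shared, while your expression adjustment addresses differences in reporter abundance.

I would run the project with one change: replace the dark interval with continued illumination on the coded plates, taking small batches straight from the light and imaging within roughly five to ten minutes, at a matched total exposure. I am confident that the drawer step risks erasing reversible inclusions, though less sure how many stable ones this reporter would leave. Removing that delay makes the ranking much more likely to reflect the burden you want to compare.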